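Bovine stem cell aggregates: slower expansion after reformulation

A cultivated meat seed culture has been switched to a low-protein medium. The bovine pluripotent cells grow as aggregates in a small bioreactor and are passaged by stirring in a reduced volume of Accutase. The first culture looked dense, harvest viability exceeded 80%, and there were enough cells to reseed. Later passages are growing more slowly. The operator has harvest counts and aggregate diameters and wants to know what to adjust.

The usual first move is to enrich the feed, because good viability seems to clear the harvest of blame. However, viability leaves out cells that burst or become caught in released DNA. After a medium change, stirred dissociation can lose roughly one to two thirds of the cells with little warning from that reading. Aggregate diameter is no safeguard either. Check recovery in an expendable vessel, with the old medium alongside.

1. Stir fast enough to suspend every aggregate, withdraw 3 mL, and record the volume left.
2. Pellet the sample and add 1 mL Accutase. Hold it at 37°C for 20 minutes, matching the vessel's enzyme time. Flick every five minutes and triturate only at the end.
3. Count in triplicate and divide by three to obtain the pre-harvest density.
4. Harvest normally. The liquid should turn evenly cloudy, so note strings, remaining aggregates, or unusual clarity.
5. Calculate recovery as 100% × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).
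6. Set a limit from replicate harvests in the old medium, and investigate anything below it.

If the tube yields far more cells per mL of culture after equal enzyme time, suspect shear first. Fast stirring in a small volume is much harsher than stirring during growth, so a shorter digestion may not help. Stirring until clumps vanish is also risky, because cells can lyse while other aggregates remain intact.

Compare slower stirring, gentle dissociation outside the vessel, and several concentrations of Pluronic supplied during culture. Keep the old medium until recovery, fold expansion, and morphology hold for at least three vessel-to-vessel passages with the intended harvest. Log cumulative expansion should rise linearly with time.

The shear explanation is a hypothesis, and these remedies are untested. The evidence is narrow and may not extend to bovine cells or to adapted, well-fed cultures, so let your own paired counts decide.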